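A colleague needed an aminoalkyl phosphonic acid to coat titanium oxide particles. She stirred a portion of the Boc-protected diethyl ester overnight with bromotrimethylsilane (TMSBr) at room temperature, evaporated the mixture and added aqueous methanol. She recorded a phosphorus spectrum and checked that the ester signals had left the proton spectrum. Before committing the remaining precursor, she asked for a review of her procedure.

Her checks could miss N-ethyl amine. The cleaved esters become ethyl bromide, which can attack the freed nitrogen even without heat or added base. She should repeat the reaction in dry acetonitrile under nitrogen with 3-mercaptopropyl silica (three to four equivalents of thiol) and equally much triethylamine to intercept it. Eight equivalents of TMSBr go in last, at 0 °C. After completion at room temperature, she should filter, evaporate, hydrolyze and desalt. Precedent is narrow, so she should first check a small batch for N-ethyl signals near 3.2 ppm.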